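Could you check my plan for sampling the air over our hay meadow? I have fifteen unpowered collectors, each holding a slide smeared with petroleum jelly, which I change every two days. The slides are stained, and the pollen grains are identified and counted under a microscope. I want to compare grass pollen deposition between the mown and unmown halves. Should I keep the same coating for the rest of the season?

Yes, keep it. Greasy or adhesive collectors become a concern when the catch must go through DNA extraction and PCR, as in airborne vertebrate surveys, where they can give fewer taxa or off-target bands. Your grains are identified by eye, so there is no extraction or amplification to disturb, and the jelly usefully holds them in place. Apply a thin, even coat, keep height and exposure time constant, and count the same area on every slide. Then compare grass grains per square centimetre per day between the two halves.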